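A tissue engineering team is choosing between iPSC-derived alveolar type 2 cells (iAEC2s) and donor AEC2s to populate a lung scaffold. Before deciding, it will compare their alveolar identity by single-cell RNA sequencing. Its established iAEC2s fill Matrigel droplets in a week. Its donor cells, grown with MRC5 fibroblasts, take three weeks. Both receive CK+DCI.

Transcriptomes reflect a cell's neighbors: within seven days, MRC5 fibroblasts reduce SFTPC in iAEC2s and make a subset transitional and KRT17-positive.

**1. Should both candidates receive feeders?**
No. Only donor cells need them. Coculture would unfairly weaken the iAEC2s' alveolar profile.

**2. When should each be plated?**
Plate donor cells about 21 days and iAEC2s about seven days before a shared capture, so confluence matches.

**3. What remains uncertain?**
Feeders and duration still differ, and evidence across lines is lacking. Check SFTPC and KRT17 in a week-long coculture pilot.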